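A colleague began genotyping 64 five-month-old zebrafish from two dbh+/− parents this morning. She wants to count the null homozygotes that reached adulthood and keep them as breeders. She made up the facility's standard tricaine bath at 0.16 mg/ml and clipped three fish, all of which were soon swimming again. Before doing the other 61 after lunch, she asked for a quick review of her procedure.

A count of the survivors from this session could wrongly suggest that few homozygotes reach adulthood. They actually grow up at Mendelian ratios, but often die after 0.16 mg/ml tricaine. She could create the shortage herself and lose her breeders with it.

Three smooth recoveries offer little reassurance. Each fish has a 3/4 chance of not being homozygous, so the chance that she has yet to handle a homozygote is (3/4)³, or about 42%.

The essential correction is to give every remaining fish 0.08 mg/ml, which homozygotes survive. She should proceed as follows.

1. Replace the bath with 10 ml of buffered 4 mg/ml stock in 490 ml of system water.
2. Put in a single fish and time its induction. Cut as soon as it has rolled over and ignores a light tail pinch, provided its gill covers are moving steadily.
3. Accept a longer wait without adding stock. A fish that keeps reacting should recover uncut until an alternative has been agreed with the veterinarian.
4. Place each fish directly in clean system water, and flush the gills if breathing weakens. Stay until it swims normally and note the time taken.
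5. Inspect all the fish this evening and tomorrow morning, especially the first three.
6. Genotype any that die, include them in the count, and compare deaths and recovery times across genotypes.

She should expect 64/4 = 16 homozygotes, with a standard deviation of √(3 × 64/16), or about 3.5. Deaths that cluster in homozygotes after clipping would implicate the procedure. That check matters because the lower concentration is a working value from a single laboratory, with no dose-response curve behind it.

Her breeding plan also needs a change. Homozygotes sometimes die during mating or soon afterward, so heterozygotes should carry the line. When she does spawn homozygotes, she should hold spares, handle them little and check them afterward.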